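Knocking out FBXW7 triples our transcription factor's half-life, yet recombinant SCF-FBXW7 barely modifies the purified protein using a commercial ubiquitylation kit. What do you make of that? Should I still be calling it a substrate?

Your purified protein most likely lacks the phosphorylation that FBXW7 recognises, especially if it came from E. coli. The negative result therefore says little so far. I'd call it a candidate substrate and write that its turnover is FBXW7-dependent, since the knockout could act indirectly through targets such as MYC or cyclin E.

Look for a conserved threonine or serine followed by proline, with another serine, threonine or acidic residue four positions downstream. GSK3 often phosphorylates the first site after a CDK or MAP kinase primes the second, so GSK3 alone may do nothing. Preincubate 1 µM substrate with about 50 nM each of GSK3β and the likely priming kinase, plus Mg-ATP, for 30 to 60 minutes at 30°C. Confirm phosphorylation on a Phos-tag gel, then compare ubiquitylation with a mock-treated sample. If you don't know the kinase, immunopurify the factor from your knockout cells with phosphatase inhibitors, since the phosphorylated form should accumulate there, and test it with and without lambda phosphatase treatment.

The next possibility is that the kit doesn't suit an SCF ligase. You want neddylated CUL1, with about 0.5 to 1 µM each of UbcH5 to initiate and CDC34 to extend chains. Run phosphorylated cyclin E with CDK2 alongside, because if that fails too, the shared reagents are the problem. Check the kit's ubiquitin as well, since a His6 tag can suppress modification of one substrate while sparing another, though how often is unclear. If it's tagged, compare it with the same concentration of untagged ubiquitin on both proteins, blotting for each substrate. If only your protein fails even with untagged ubiquitin, check that your FBXW7 retains its dimerisation domain, which matters for weak degrons, and consider a missing binding partner.

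In cells, test whether wild-type FBXW7 restores turnover while the binding mutant R465C or R505C does not. Then change the degron phosphosites to alanine. That should weaken co-immunoprecipitation and stabilise the factor, with no further effect of the knockout. Treating with 1 µM MLN4924 for four hours makes the interaction easier to catch.

With degron-dependent binding and phosphorylation-dependent ubiquitylation, you can confidently call it a direct substrate. If even the cell-derived protein won't bind, I'd start looking for an intermediate.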